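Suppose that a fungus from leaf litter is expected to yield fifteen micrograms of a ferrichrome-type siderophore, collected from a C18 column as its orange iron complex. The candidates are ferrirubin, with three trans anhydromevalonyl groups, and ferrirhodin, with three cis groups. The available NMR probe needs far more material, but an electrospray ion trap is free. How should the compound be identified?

The candidates share a formula, so a mass spectrometer can separate them only if they break differently. Whether isomers do so can depend on the form in which they enter the instrument, and the form most convenient to purify need not be informative.

Here the convenient form is the iron complex, whose spectrum is similar for both geometries. An analyst might accept whichever reference was consulted first, or decide that MS/MS is useless and spend the sample on chemical degradation.

Once the iron is removed, MS/MS distinguishes the two directly. This is an empirical rule, based on few compounds and with no known mechanism. Test the preparation on a portion, since it was developed for milligram amounts. Heat with excess 8-hydroxyquinoline in water at 60 °C for 30 minutes, extract five times with chloroform, and desalt the aqueous phase. Isolate [M+H]⁺ at m/z 958.47 and apply about 35% normalized collision energy.

Assign cis if successive acyl losses of 112.052 Da dominate, at 846.42, 734.37 and 622.32. Assign trans if the ion readily expels internal hydroxyornithine (130.074 Da), leaving all three acyl groups in a fragment at 828.399. The cis form gives a minor peak only 0.011 Da higher, so at unit resolution require a strong 828 in a rich spectrum that includes 716.35.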